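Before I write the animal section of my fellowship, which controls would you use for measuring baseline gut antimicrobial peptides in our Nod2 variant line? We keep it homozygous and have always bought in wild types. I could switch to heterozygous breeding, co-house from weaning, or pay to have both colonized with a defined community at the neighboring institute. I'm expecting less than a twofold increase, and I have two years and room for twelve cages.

I would switch to heterozygous breeding and compare homozygous variants with wild-type littermates. Differences in microbiota and genetic background between your colony and purchased mice could easily exceed the effect you expect.

1. Cross to the matching wild-type strain now, then intercross the offspring. Allow about six months to reach the first adult cohort.

2. Use four cages for breeding and eight for offspring, collecting in batches. Only a quarter of pups will be each homozygous genotype, so 12 to 15 per group means roughly 60 pups using both sexes. That gives about 80% power for a 1.5-fold change if the coefficient of variation is around 35%, which you should check in a pilot.

3. House genotypes together by sex, and sample the same ileal segment at eight to ten weeks, at a fixed time of day. Account for sex, litter and cage in the analysis, and name one primary peptide readout in advance.

Co-housing purchased mice from weaning is acceptable for preliminary data, but leaves maternal and background differences intact. A defined community is better as a follow-up on microbiota dependence, since it costs more and may itself lower peptide expression.

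For the application, you could write: "Controls will be sex-matched, co-housed wild-type littermates from heterozygous crosses, analyzed blind to genotype."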